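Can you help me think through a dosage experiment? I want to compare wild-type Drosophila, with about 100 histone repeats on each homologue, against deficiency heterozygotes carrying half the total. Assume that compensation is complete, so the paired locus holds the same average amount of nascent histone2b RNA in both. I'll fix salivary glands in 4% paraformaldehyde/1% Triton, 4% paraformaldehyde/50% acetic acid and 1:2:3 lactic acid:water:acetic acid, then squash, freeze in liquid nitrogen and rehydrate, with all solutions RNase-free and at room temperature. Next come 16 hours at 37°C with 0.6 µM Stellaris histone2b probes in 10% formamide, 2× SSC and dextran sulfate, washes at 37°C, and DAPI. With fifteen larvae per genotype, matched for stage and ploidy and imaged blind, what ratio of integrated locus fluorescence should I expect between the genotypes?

My signal will come from any accessible, single-stranded sequence complementary to the probes, so I need to consider the histone genes as well as their RNA. With about 100 repeats on each of roughly a thousand chromatids, the wild-type locus holds around 100,000 DNA copies. If those supplied all the fluorescence, I would see a ratio of 0.5 despite complete compensation.

Would that DNA be open, though? Acid can extract proteins and disturb base pairing, but here it acts at room temperature on already crosslinked tissue. Conventional acid-squashed polytene chromosomes still need deliberate heat or alkali denaturation for efficient DNA hybridisation, and this protocol has neither. At 37°C in 10% formamide and 2× SSC, long duplex DNA is tens of degrees below melting, and short probes invade it poorly even overnight.

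I can also size the effect. If DNA contributed a tenth of the wild-type signal, the ratio would only fall to 0.95. It would have to contribute half to reach 0.75, which seems unlikely at a transcribing locus without denaturation. An RNase-treated squash should therefore go essentially dark there, and would confirm the source.

I also wonder about histone transcription varying through the endocycle. That will give bright and dim nuclei, but with stage and ploidy matched it should add scatter without favouring a genotype, provided I don't select loci by brightness.

I would expect a heterozygote-to-wild-type ratio of about 1 in background-subtracted, integrated fluorescence. The heterozygous locus may look smaller, but its total signal should be about the same.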